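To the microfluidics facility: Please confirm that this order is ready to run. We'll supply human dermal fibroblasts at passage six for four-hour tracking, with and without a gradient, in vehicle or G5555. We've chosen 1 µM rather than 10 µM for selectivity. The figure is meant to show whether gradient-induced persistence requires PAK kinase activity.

Your low dose limits binding to other targets, but the intended target will still be present in its inhibited form. Proteins stalled like that can hold signalling complexes together, however selective the treatment.

Stalled PAK seems to overdrive PI3K in fibroblasts, and the accompanying cortactin rings form about equally at both doses. Your figure could therefore present an on-target gain of function as a need for kinase activity.

Because experience differs from lab to lab, please first check rings, spreading and the ratio of phospho-AKT to total AKT at 1 µM. The claim also depends on the defect surviving PI3K co-inhibition, which can restore this response. We suggest adding 10 µM LY294002, alone and with G5555, an hour before tracking, under both gradient conditions. Confirm that both pathways are suppressed and that cells in LY294002 alone still respond, and we'll measure how much of the G5555 defect remains.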